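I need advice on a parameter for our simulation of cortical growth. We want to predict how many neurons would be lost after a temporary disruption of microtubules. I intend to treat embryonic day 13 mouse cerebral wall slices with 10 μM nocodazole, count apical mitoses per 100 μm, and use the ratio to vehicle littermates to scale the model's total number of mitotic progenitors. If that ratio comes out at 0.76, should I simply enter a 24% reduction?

No, because your model needs a number of cells, and that ratio also reflects their spacing. This treatment expands the apical surface of such slices about 1.2–1.3-fold dorsoventrally. An unchanged mitotic population would therefore give a ratio near 0.8, and your simulation would turn a shape change into missing neurons.

The effect isn't consistent across labs, so establish it in your own material first. On the sections used for counting, matched between littermates, measure along the ventricular surface from one anatomical landmark to another. Calculate F = treated length / vehicle length. Where F shows lengthening, a workable input is:

Adjusted ratio = (treated density × F) / vehicle density.

If F were 1.25, your 0.76 would become 0.95, shrinking the apparent reduction from 24% to 5%.

F cannot capture any expansion out of the section plane, so that last 5% is compatible with no loss, or even a gain. In that event, enter 0.95 as a one-axis estimate, run a no-loss scenario alongside it, and leave the 24% out of the model.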